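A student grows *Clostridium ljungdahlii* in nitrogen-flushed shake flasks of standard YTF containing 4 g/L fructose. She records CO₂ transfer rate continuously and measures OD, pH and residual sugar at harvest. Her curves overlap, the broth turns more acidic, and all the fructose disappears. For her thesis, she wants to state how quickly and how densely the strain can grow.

New cells need iron, and YTF supplies too little. Once it is spent, catalytic capacity stops increasing, so fructose disappears at a steady rate with little growth. This reproducible plateau resembles acid inhibition, roughly doubles batch time and can cost around a third of the biomass.

Growth before the plateau scales with available iron, so cumulative CO₂ at onset equals a + b × added iron. Add 0, 5, 10 and 20 µM iron(II), fitting only cultures that plateau. Setting onset equal to expected total CO₂, assumed to be two per fructose, gives supplement = (total − a)/b. She should confirm that this dose removes the plateau, then remeasure growth.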